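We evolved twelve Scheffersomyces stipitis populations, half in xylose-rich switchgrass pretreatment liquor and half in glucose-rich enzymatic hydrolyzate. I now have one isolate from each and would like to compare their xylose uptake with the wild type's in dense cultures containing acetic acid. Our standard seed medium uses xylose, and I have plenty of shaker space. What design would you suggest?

The most important choice is the seed sugar. Xylose seeds reveal fully induced capacity, whereas glucose seeds also reveal how well cells turn on xylose metabolism under stress. Evolution may improve either, so one seed medium can miss good isolates. Their adaptation sugar will not tell you which to use.

1. Grow each isolate and the wild type separately on 50 g/L glucose and 50 g/L xylose in otherwise identical defined medium.
2. Harvest at matching stages before sugar depletion, wash without sugar, and pitch promptly at an optical density of 50.
3. Use 75 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration.
4. Compute q = fall in xylose concentration / (hours × mean biomass concentration), from pitching to a shared endpoint before any culture finishes.
5. Rank within each seed sugar, and use q(glucose-grown)/q(xylose-grown) to score switching.

Rank reversal is not known to be general, so check for a strain × preculture interaction. Prefer glucose-seeded winners for feeds where glucose is used first, and xylose-seeded winners when induced cells enter low-glucose liquor. Verify finalists in real hydrolyzate.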